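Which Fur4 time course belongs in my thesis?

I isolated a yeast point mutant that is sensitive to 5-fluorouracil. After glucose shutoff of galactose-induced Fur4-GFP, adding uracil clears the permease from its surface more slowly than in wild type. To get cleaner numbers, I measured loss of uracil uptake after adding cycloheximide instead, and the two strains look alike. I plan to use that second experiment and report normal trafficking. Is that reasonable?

Your phenotype disappears in the experiment containing cycloheximide, which prevents detectable return of internalized Fur4 to the surface. Uracil allows that return. Show both experiments, because together they suggest increased recycling, plausibly after failed sorting at the multivesicular body.

Graph the drug-treated samples as log percent initial uptake against time. The slopes estimate internalization rates. A shallower mutant slope would indicate impaired entry, while equal slopes argue against anything but a subtle defect.

Then look at recycling directly. Give your mutant and a vps37Δ positive control 90 minutes in galactose, 20 in glucose and about 60 without carbon. Restore glucose with or without 0.1 mg/ml cycloheximide. At 3, 10, 30 and 60 minutes, take pictures and express uptake as a percentage of its pre-starvation level. The control should recover only when untreated. See whether yours does too, since the block has been established only under narrow conditions.

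Because you used two different endocytic triggers, also confirm normal ubiquitination of surface Fur4, and test that your allele leaves an ESCRT mutant's 5-fluorouracil sensitivity no worse.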